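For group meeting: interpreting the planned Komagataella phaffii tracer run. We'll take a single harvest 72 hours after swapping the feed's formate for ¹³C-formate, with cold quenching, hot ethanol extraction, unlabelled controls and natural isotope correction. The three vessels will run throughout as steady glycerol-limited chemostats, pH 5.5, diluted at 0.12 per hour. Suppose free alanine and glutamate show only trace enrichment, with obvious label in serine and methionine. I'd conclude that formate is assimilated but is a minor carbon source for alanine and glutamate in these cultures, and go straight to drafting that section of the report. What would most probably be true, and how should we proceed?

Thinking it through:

The first issue is whether alanine and glutamate could simply be slower to label than serine and methionine. At 0.12 per hour, 72 hours amounts to about 8.6 volume changes, leaving roughly 0.02 percent of the original material through washout alone. Even a large glutamate pool or vacuolar amino acid store should have been replaced, so a single harvest is adequate.

The switch itself changes only the isotope, because formate was already in the feed. There should be no induction period, and steady glycerol limitation avoids the shifting physiology of a batch culture. Leakage during cold quenching could reduce recovery, but should have little effect on the labelled fraction of each amino acid. Unlabelled controls and natural isotope correction address the baseline, while obvious label in serine and methionine shows that tracer entered the cells and survived the workflow.

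The pattern also makes biochemical sense. Formate can enter the folate one-carbon pool, supplying the hydroxymethyl carbon of serine and the methyl group of methionine. Alanine comes from pyruvate and glutamate from 2-oxoglutarate, both expected to derive mainly from glycerol. Much of the formate may be oxidized to carbon dioxide, and a little refixation or serine conversion to pyruvate could explain trace enrichment. Reversible exchange can contribute to serine labelling, which would matter for a claim about net flux or growth on formate, but the proposed statement requires only incorporation.

Most probably, then, formate carbon is assimilated through one-carbon metabolism and contributes little to alanine and glutamate in these cultures. With agreement among the three vessels, that conclusion merits high confidence, and drafting can go ahead as planned.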